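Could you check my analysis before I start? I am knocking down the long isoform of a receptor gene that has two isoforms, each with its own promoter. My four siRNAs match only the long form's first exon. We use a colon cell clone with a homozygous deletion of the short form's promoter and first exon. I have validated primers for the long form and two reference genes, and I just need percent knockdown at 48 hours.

Your primers are enough. When cells express several isoforms, an siRNA against one often shifts the others up or down, so each needs measuring. Your clone cannot make the short transcript, which leaves no sibling to shift.

Transfect each siRNA separately alongside a non-targeting control, on three independent occasions. Subtract the mean reference Ct from the long form's Ct to get ΔCt, then subtract the control's ΔCt to get ΔΔCt. Report knockdown as 100 × (1 − 2^(−ΔΔCt)) percent for each siRNA, with its variation between transfections.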